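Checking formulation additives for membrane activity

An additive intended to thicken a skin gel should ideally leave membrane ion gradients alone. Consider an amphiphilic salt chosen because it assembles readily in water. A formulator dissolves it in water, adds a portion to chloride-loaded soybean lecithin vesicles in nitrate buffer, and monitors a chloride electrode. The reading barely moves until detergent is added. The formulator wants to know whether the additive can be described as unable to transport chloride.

That description requires a retest from DMSO. A self-associating amphiphile can transport chloride when delivered from DMSO yet do nothing measurable from plain water, however well it dissolves.

Prepare a 5 mM solution in neat DMSO and pipette it into the stirred suspension with no intermediate dilution. Begin at 10 mol% relative to lipid, using:

Aliquot volume = (mol%/100) × lipid concentration × suspension volume / stock concentration.

Thus, 4 mL of 1 mM lipid takes 80 µL. Weak transporters may need considerably more, so increase the volume as far as leakage in matched solvent blanks permits.

The preference for DMSO rests on one compound family, and experience varies between laboratories. Some members are about equally potent from 95:5 water/ethanol in a pH-gradient assay, and nobody knows why the outcomes differ. Compare all three solvents yourself, holding the dose and vesicle batch constant and subtracting blanks. Because the gel will be aqueous, test that formulation too. State the stock solvent and concentration beside each result.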